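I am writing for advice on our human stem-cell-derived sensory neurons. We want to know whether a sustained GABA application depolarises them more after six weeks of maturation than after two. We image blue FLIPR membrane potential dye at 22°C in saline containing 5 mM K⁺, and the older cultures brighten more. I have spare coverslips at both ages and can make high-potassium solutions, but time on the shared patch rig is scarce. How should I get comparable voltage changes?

Calibrate each preparation separately, because maturation may change how strongly K⁺ sets the potential.

Record a baseline, then substitute K⁺ for Na⁺ to reach 14, 28, 56 and 112 mM, maintaining dye and quencher levels. Give each solution about 30 seconds and subtract background. Fit ln(F/F0) = a + b × ln(K/5) to those four plateaus and make sure they lie on a line. Under Nernst behaviour, the dye's apparent charge is −b. Resist using published Goldman permeabilities, which may understate the voltage steps and hence every GABA response.

Next, judge b at each age. If it is near 0.6–0.7, use ΔV = (25.4 mV/b) × ln(F/F0). If it reaches 1, suspect that you are underestimating changes. If it falls well under 0.6, spend your rig time on that culture before using its calibration. Those neurons may depolarise less than Nernst predicts, and a resulting overestimate of twofold or more could create or conceal an age difference.

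The expected range is poorly verified in neurons, so ideally check both ages by perforated-patch clamp during imaging.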